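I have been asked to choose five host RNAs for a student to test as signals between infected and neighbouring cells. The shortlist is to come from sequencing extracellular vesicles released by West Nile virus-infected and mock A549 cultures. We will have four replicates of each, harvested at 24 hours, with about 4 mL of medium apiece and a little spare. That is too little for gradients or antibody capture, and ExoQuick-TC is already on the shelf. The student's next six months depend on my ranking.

Before I rank anything, I need to know what will be in those pellets. The polymer collects virions too, as would ultracentrifugation. Only the infected samples would gain viral genomes and any host RNA associated with virions, so my best candidate might not be vesicle cargo at all. Deleting viral reads would neither identify that host RNA nor restore the lost depth.

RNase cannot enter intact virions. However, flavivirus particles break down under heat more readily than vesicles do, so I can expose their RNA while surviving vesicles protect theirs. I need the enzyme present during heating, because heat by itself removes detectable infectivity but leaves traces of genome.

For every sample, mocks included, I will do the following.

1. I will clarify the medium at 5,000 × g for 1 hour at 4°C.
2. I will add RNase A to 1 U/mL, with no detergent.
3. I will incubate at 56°C for 1 hour.
4. I will spin out denatured serum protein at 3,000 × g for 15 minutes at 4°C.
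5. I will precipitate the supernatant with ExoQuick-TC as directed.
6. I will drain the pellet thoroughly and lyse it straight into strong denaturant, so leftover RNase cannot digest the cargo.

The spare medium goes first, as untreated, heated, and heated-plus-RNase aliquots. Their pellets get both plaque assays and viral RT-PCR. I need the untreated pellet positive and the fully treated one negative in both, and containment stays in place until inactivation is confirmed.

I will also look for intact particles of about 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and stain with an RNA-selective dye. Evidence for cargo preservation is only qualitative, so I will compare several host RNAs by RT-qPCR in treated and untreated mock preparations, remembering that some decline may be external RNA. The shortlist will describe mixed vesicles, and the student should not assume that their proteins remain active.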